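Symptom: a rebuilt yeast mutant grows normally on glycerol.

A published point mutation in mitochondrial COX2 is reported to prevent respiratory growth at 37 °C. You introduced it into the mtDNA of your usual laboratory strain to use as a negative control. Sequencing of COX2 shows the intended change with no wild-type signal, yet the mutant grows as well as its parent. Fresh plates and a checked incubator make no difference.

Check the rest of the mtDNA, because confirming COX2 cannot reveal a missing partner variant. In flies, CoI T300I is temperature-lethal with the otherwise harmless CoIII leucine 109, but is rescued by the proline in most stocks. Whether your allele behaves similarly needs testing. Compare all mitochondrial coding sequences with those of the published mutant or its parent. If they differ, rebuild the mutation in the original mtDNA or its closest match, keeping one nuclear background. Confirm the haplotype and homoplasmy before expecting a defect, then retest both versions beside their unmutated parents.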